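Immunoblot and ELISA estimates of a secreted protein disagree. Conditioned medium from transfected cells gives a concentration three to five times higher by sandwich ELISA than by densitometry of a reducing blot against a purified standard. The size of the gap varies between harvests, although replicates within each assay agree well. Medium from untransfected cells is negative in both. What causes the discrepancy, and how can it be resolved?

Most likely the ELISA counts forms of the protein that are missing from the band you measure. A calibration error alone would give a constant ratio, so the variable gap points to the samples.

1. The protein may be split among precursor, cleaved and glycosylated forms, some of which the blot antibody misses. Reprobe with a polyclonal or an antibody to another region, and inspect the whole lane. Use PNGase F for smears, and harvest earlier with protease inhibitors if you find fragments.

2. The blot may read low because of saturation or interference from medium proteins, especially albumin near 66 kDa. Load less and prepare the standard in untransfected conditioned medium.

3. Oligomers may inflate the ELISA signal by binding extra detection antibody. Check a nonreducing blot, or assay size exclusion fractions.

Start by running twofold dilutions of your best and worst agreeing harvests in both assays, using the same standard, alone and spiked into untransfected medium. Poor spike recovery indicates matrix interference, while good recovery points to different molecular forms. Keep carrier protein in the ELISA standards, since adsorption losses inflate every result.

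If the gap persists, quantify one harvest by mass spectrometry with labeled peptide standards and keep aliquots as your reference. Until then, report the ELISA value as immunoreactive protein.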